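A mouse geneticist would naturally assume that waiting longer after inducing a gene deletion gives a clearer defect. Yet when sperm precursors need the gene, the deficient cells die within days. Late samples consist largely of cells that escaped deletion, and make the deletion look inefficient.

Immunologists face a related difficulty when ranking T cell receptors by the activation marker CD69. A strong receptor leads at four hours, but the marker approaches a ceiling, and a weak one can draw level overnight. In both cases, a real difference has faded before anyone measures it.

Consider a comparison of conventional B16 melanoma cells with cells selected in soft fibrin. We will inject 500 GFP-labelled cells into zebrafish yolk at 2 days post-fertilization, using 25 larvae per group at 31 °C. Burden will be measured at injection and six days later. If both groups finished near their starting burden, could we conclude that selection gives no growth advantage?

Matching endpoints need not mean matching histories. Like the testis, the larva can lose the cells of interest, and like the receptors, two unequal groups could end up alike, although here through loss and not saturation. By day 3, conventional B16 cells can reach about 170% of starting burden and selected cells about 250%. Both can then drop sharply at 5 to 6 days post-fertilization. Dexamethasone prevents that drop, which points to host immunity without proving it. The supposed result would show only that neither group had a net gain on day 6.

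Nor could we assume a hidden peak. Laboratories report rising, flat and declining yolk grafts, even with cells that grow well elsewhere. Check both populations by daily imaging in yolk and perivitelline space at the same temperature. If burden peaks, fix that day for the main comparison, reporting growth as peak/start and persistence as final/peak. Without a peak, compare final/start.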